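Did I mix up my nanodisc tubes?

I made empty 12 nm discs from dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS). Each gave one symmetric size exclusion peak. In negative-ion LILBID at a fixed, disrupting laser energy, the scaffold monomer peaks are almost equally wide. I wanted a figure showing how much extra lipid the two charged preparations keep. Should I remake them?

Keep them, because a tie is expected. Although salt bridges and hydrogen bonds strengthen without water, PG and PS gain no retention advantage here, possibly because the scaffold mostly touches tails.

For your figure, subtract the bare scaffold's full width at half maximum from each monomer's, in daltons, and divide by the lipid mass. Ignore gaps of one or two unless replicates confirm them.

For contrast, try dimyristoyl PG, which should roughly halve the count, and a smaller scaffold to lower it further. PC stays high even with short saturated chains.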